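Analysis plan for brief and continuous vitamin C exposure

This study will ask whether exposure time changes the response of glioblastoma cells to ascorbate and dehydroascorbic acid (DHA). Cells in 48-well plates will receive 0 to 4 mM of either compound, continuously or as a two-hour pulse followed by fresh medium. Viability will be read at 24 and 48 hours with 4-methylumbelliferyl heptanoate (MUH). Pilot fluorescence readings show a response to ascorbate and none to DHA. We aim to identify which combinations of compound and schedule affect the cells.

No DHA condition will be classified as having no effect on MUH evidence alone. MUH reflects total esterase activity, and DHA can leave this nearly unchanged while cell protein falls to around half of control. Both schedules could then appear harmless even if they differed substantially. Agreement between assays for ascorbate, low replicate variance and successful detergent controls will not count as validation of the DHA arms.

**Measurements.** Every assay well will also be stained with sulforhodamine B (SRB). Each endpoint will have its own plates, seeded so that controls stay within both linear ranges.

1. Parallel wells will be imaged for cell counts from before treatment to the endpoint.
2. Assay wells will be washed with PBS and incubated at 37 °C for up to one hour in 100 µg/mL MUH, in medium free of serum and phenol red. Fluorescence will be recorded at 355 nm excitation and 460 nm emission.
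3. Two cold PBS washes will follow immediately, then fixation in 10% trichloroacetic acid for 30 minutes at 4 °C, four water rinses and drying.
4. Wells will receive 0.4% SRB in 1% acetic acid for 20 minutes, be rinsed in 1% acetic acid, and be dried. Dye dissolved in 10 mM Tris base will be read at 520 nm, less the absorbance at 620 nm.

**Calculation.** Each assay will be expressed as 100 × (treated − blank) / (untreated − blank), using controls given the same medium changes. Both values will be reported for every dose, schedule and endpoint.

**Decision rules.** Where SRB and counts decrease without a change in MUH, the condition will be classified as active, and comparisons of schedule and potency will use SRB and counts. A decrease will be attributed to death only with support from a dead-cell stain. DHA conditions with only a flat MUH reading will be listed as unresolved.

**Limitations.** The discrepancy rests on sparse evidence from another plate format and may be absent here. Its size will be estimated separately for each schedule.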